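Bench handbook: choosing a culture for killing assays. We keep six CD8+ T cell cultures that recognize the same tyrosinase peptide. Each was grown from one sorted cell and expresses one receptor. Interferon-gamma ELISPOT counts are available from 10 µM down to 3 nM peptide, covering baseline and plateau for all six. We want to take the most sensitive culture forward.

Each culture descends from a single cell. EC50, the half-maximal concentration, can mislead in polyclonal lines, where rare sensitive clones add a low-dose tail while hardly moving the midpoint. These cultures contain no other clones to overlook, so rank them as usual.

1. Subtract the no-peptide counts, because spontaneous spots raise the baseline.
2. Fit one sigmoid per culture with its own plateau, because maximal output varies.
3. Choose the lowest EC50, since it marks the greatest sensitivity.
4. Retest close contenders together, because small gaps may be assay noise.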